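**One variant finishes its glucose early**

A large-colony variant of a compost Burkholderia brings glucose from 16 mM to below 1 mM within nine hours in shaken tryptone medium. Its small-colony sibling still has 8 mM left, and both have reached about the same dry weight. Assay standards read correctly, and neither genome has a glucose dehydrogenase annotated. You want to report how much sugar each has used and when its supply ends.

Reporting that the large variant consumed about twice as much and ran out first could be wrong on both counts. It may simply have made more extracellular gluconate, which retains the carbon but escapes the assay.

**Likely cause:** Oxidation can occur despite the missing annotation. Gluconate may reach roughly 30–90% of the glucose supplied, depending on the variant, and is drawn down later. This range has little support across species or media, so do not use it as a correction.

**Remedy:** Test uninoculated medium and the whole supernatant series for gluconate, and check for 2-ketogluconate. Include closely spaced samples around hour nine, since gluconate may be gone by the end of the run. Add both acids to the remaining glucose. Six times the drop in this millimolar total gives sugar carbon consumed in mmol/L. Compare that value across replicates, and declare exhaustion only when the total is near zero.

**If no samples remain:** Report glucose disappearance only. Six times that loss is a ceiling, and actual consumption could be close to zero while tryptone supports growth.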